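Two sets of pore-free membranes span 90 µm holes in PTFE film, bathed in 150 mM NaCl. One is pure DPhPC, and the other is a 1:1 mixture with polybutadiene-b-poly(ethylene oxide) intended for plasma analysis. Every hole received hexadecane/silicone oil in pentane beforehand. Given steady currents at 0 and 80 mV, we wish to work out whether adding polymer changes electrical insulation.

Steady current equals an offset plus GV, so G = [I(V) − I(0)]/V. Parallel pathways add, giving G = G(membrane) + G(rim). Residual oil could affect either term. Subtracting the lipid conductance from the hybrid conductance therefore cancels the oil's contribution only if both respond to it equally. Reportedly they do not: hybrids leak with hexadecane/silicone oil and seal with hexadecane, while DPhPC seals with either. It follows that both should be remeasured on clean films pretreated with 4% v/v hexadecane in pentane. The effect has no reported magnitude, so estimate it by measuring all four combinations of oil and composition.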